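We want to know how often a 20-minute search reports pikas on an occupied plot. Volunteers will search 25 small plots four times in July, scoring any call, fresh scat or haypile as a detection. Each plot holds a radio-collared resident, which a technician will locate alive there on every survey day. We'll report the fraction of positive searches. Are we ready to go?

Merging uncertain clues over repeated trials made me pause, because a few mistakes among many true negatives can swell a count. Genotyping software can likewise invent variants at DNA sites that don't vary, probably by ignoring base quality.

But that requires true negatives. In ordinary pika surveys these are the empty plots, where old droppings or a neighbour's call inflate occupancy. Your telemetry establishes that every plot is occupied, so no report of presence can be wrong about the plot, whichever clue prompted it.

Go ahead, pool the signs, and report the fraction of positive searches as planned.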